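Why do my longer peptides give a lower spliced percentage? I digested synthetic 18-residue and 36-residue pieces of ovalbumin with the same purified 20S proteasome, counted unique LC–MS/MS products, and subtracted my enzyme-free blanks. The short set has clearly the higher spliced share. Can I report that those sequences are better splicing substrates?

That conclusion could mistake length for sequence preference. Roughly half of products retaining an original end are spliced, versus about 13% of internal ones. Longer substrates add interior, so their share usually drops despite the extra possible pairings.

Split your products by whether they contain the substrate's first or last residue, counting either splice partner, and compare spliced fractions within each class.

Your blanks also miss synthesis impurities that resemble spliced products only after digestion. Find faulty precursors in undigested stock, exclude products sharing their junctions, and confirm key hits with independently synthesized peptide.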